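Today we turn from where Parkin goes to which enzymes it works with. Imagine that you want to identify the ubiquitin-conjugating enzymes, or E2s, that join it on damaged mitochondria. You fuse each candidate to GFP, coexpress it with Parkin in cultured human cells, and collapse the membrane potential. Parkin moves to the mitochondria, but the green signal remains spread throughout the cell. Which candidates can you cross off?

Crossing off any of them could discard a real partner. An E2 binds briefly, hands over its ubiquitin and leaves, so too little accumulates to see.

The remedy is to make both partners multivalent. Consider catalytically dead Parkin C431A. With GFP or HA, it reaches mitochondria poorly, because it cannot deposit the ubiquitin that PINK1 turns into more docking sites. Give it a self-associating tag, even dimeric GST, and it accumulates on the little phospho-ubiquitin available, probably because each bound molecule brings others. That would mislead you in a test of whether recruitment needs catalysis, but here we can exploit it.

First, and most importantly, coexpress Parkin C431A carrying the oligomeric Ash tag with each E2 fused to tetrameric Azami-Green. Use cells with intact PINK1. The mutation blocks ubiquitin transfer, and many weak contacts together hold the partners in bright foci.

Second, leave the E2's catalytic cysteine alone, since loaded ubiquitin stabilizes binding. Do remove any transmembrane anchor, because anchored fusions can distort organelles.

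Third, take images before and after depolarization, as some fusions are nuclear or punctate from the start. In each cell, divide the green intensity overlapping a mitochondrial marker by the total green intensity, and look for a rise after treatment.

Fourth, run Azami-Green alone and a binding-defective E2, such as UBE2L3 F63R. Neither should be recruited.

Fifth, test whether your hits do any work. Verify that each E2 loads with ubiquitin, then assay ubiquitination of isolated damaged mitochondria with active Parkin across tenfold enzyme dilutions. Some E2s are recruited yet support little ubiquitination.

The approach extends to several other RING-between-RING ligases, but foci show only binding. HHARI and TRIAD1, for instance, bind E2 while still autoinhibited. Remember also that the Parkin evidence comes from overexpression in one cell line, so establish the controls in your own cells.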